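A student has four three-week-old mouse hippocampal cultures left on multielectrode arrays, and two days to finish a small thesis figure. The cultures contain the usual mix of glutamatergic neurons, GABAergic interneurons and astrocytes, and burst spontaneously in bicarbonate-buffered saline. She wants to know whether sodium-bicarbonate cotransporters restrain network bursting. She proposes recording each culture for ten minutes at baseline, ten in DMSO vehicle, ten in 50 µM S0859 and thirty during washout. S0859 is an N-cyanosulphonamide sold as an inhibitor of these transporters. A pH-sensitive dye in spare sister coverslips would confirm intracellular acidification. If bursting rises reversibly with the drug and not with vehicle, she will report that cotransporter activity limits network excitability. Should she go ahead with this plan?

Let's start with what a reversible rise would rule out. Drift as the cultures sit on the rig would not reverse on washout, and the DMSO period covers solvent and handling. Four cultures are few, but each is its own control, which is reasonable for a small figure. None of that would stop me.

The harder step is going from the drug to the transporter. As I know it, S0859 earned its reputation in heart cells, where selectivity meant sparing other acid-base carriers and the readout was pH recovery. An action on synapses would have been invisible there. Here the readout depends on every receptor and channel that balances excitation against inhibition, and even a modest loss of GABAergic inhibition increases bursting.

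Is that plausible for this molecule? It is a lipophilic anion used at 50 µM, and several compounds of that general character antagonise GABA-A receptors. That is a chemical suspicion, and I can't say S0859 does so. I do know it can inhibit monocarboxylate transporters, which matters to neurons and astrocytes exchanging lactate. Either action could wash out and be absent with vehicle.

Would the dye settle it? Acidification could follow cotransporter block, lactate retention or the extra firing itself. Besides, intracellular acidification usually quietens neurons, so more bursting would make me more suspicious of another target. She could get every result she hopes for and still have the wrong explanation.

What separates the explanations is whether the effect needs bicarbonate. In bicarbonate-free HEPES saline at matched pH, the cotransporters have little substrate, so their contribution should shrink, while direct receptor block should persist. The switch can itself alter bursting, so it needs its own stable baseline with room for activity to rise. The extra recordings fit within two days.

So I am fairly confident she should not run it as written. She should run the same sequence in both buffers on each culture, reversing the order in two. If the rise persists in HEPES, she should report only a drug effect. If it disappears, she can report a bicarbonate-dependent effect consistent with cotransporters restraining bursting.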